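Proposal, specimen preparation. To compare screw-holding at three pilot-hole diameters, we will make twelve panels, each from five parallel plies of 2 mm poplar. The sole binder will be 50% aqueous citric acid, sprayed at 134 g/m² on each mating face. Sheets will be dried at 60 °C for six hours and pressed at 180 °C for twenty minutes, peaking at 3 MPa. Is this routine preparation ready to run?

Review. Not quite. The plan treats both sides of each joint, a habit borrowed from glues that form a layer of their own. Here the wood's polymers do the bonding, and in such a joint a second coat can't be assumed to help. It changes what touches what and doubles the dose, and it can ruin the bond, although the reason isn't established.

Poplar bonded with citric acid is a case where it does: two equally coated faces delaminate severely. Your screws would be prising apart plies that were barely attached, so withdrawal loads would probably be low and erratic, and you might conclude that pilot diameter hardly matters.

Please rewrite the method so that each bond line has one treated face against untreated wood. Spray 134 g/m² of the solution on the upper faces of the bottom four sheets, leaving all undersides and the whole top sheet bare. Mark the sprayed faces, dry as proposed and stack with the marks upward. Press at 1.5 MPa for 5 minutes, 3.0 for 10, 1.5 for 2.5 and 0.5 for 2.5. Before drilling, inspect the cut edges and confirm that dry shear exceeds 1 N/mm².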